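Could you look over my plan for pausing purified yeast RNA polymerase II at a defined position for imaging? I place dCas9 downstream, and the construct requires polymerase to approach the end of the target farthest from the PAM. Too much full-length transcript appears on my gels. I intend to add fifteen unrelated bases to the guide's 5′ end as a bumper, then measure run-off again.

That bumper may weaken your block. Polymerase coming from this side closes the DNA bubble and strips the guide from its 5′ end, and an unpaired tail probably gives the separation a head start. Instead, add a six- or seven-nucleotide inverted repeat that can pair with the displaced DNA strand, bridging the bubble. Compare it with the unmodified guide and a noncomplementary tail of equal length, keeping occupancy and chase time matched. The evidence is limited and comes from bacterial polymerase, so let those three run-off lanes decide for polymerase II.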